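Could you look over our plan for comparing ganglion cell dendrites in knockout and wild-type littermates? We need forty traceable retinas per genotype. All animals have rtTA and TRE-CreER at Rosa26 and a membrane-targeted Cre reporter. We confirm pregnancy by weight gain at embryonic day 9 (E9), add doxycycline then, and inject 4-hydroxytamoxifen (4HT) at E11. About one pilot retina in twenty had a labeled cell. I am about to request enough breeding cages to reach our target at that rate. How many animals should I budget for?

Budgeting from that rate would commit hundreds of mice to a fixable scheduling fault. By E9, the unused Tet promoter has largely lost inducibility, probably through silencing, and stronger 4HT will not restore it. Repeat the pilot with doxycycline starting at E2–E4, dated from the plug. Try 1 mg/mL in water through E12, titrate 4HT at E11, and include doxycycline-only litters. The window is approximate, so confirm labeling in both genotypes. Then budget at least 40/p retinas per genotype across several litters, where p is the new traceable fraction.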